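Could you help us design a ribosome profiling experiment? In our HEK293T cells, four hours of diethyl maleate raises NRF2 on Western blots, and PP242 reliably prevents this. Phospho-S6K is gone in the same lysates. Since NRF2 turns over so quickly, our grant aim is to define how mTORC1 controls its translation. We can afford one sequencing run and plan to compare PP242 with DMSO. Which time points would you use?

Hold the sequencing until you know whether Torin1 also prevents induction. In HEK293T cells, PP242 can stop NRF2 accumulating even though Torin1, rapamycin and starvation do not, which points to another target. Your profiling would show plenty of real mTOR-dependent changes, and they might have nothing to do with your NRF2 band. Fast turnover means NRF2 needs ongoing synthesis, but that synthesis need not depend on mTORC1.

Reports from different labs are mixed, and the discrepancy rests on limited blotting in one line, so test it with diethyl maleate as follows.

1. Prepare paired dishes, with and without four hours of activator, for DMSO, PP242, Torin1, rapamycin, and medium lacking serum and amino acids. Keep oxygen uniform, because hypoxia can weaken induction by electrophiles.

2. Begin with 250 nM Torin1 and 20–100 nM rapamycin. Probe NRF2, phospho-S6K and phospho-4E-BP1, plus phospho-AKT Ser473 if the aim covers mTORC2. Tune PP242 and Torin1 to equivalent marker suppression. This pairing is crucial, as rapamycin leaves much 4E-BP1 phosphorylation and acute mTORC2 activity intact.

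3. Normalize NRF2 to loading and subtract the unstimulated value within each pair. Across biological replicates, compare each increase directly with the DMSO increase.

4. Should both active-site inhibitors block induction, confirm genetically, for example by depleting Raptor. Should PP242 stand alone, rewrite the aim around a probable off-target action.

5. Next, block degradation with 2 μM MLN4924 for three to four hours, with and without PP242. If NRF2 builds up normally, reduced synthesis is unlikely and profiling is a poor investment. If it builds up less, synthesis deserves study, although that result cannot name the responsible target.

We can choose time points once those blots are back. If the grant is due sooner, state that PP242 prevents induction and that you will test whether mTOR is involved.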